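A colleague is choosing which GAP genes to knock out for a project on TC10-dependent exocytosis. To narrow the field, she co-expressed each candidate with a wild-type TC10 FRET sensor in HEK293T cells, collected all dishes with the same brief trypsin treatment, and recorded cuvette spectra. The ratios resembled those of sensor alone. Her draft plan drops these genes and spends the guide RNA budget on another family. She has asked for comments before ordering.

These spectra cannot justify dropping any gene. Trypsinization by itself takes overexpressed TC10 sensor in these cells from near maximal activity to baseline. Her reference sample was therefore probably already off, and the best knockout targets would have looked like irrelevant proteins. Treating every dish alike does not recover the missing range.

She should postpone the order and rescreen in attached monolayers, using a bottom-reading plate reader or ratio imaging. The plate needs sensor alone, active and inactive mutants, p190RhoGAP, Rap1GAP1 and a sensor-free blank. With R defined as blank-subtracted acceptor over donor emission, sensor alone should give (R − R_inactive)/(R_active − R_inactive) close to one. The ratio should fall with p190RhoGAP but not with Rap1GAP1.

Only then should she shortlist genes that lower R across at least three independent transfections, testing catalytic domains too where possible. The knockouts must still establish whether the endogenous proteins matter for exocytosis.

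Her suspension protocol remains useful for choosing GEF targets, because activation shows up best from a low start.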